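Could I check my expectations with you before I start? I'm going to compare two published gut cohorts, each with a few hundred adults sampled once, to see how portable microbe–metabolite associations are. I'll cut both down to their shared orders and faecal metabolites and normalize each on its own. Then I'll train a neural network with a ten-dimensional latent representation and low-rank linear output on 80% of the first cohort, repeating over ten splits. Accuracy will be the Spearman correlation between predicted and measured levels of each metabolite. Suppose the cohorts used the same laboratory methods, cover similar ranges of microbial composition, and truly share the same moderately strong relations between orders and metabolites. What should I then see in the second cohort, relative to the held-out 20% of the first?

The first thing I notice is the ten-dimensional bottleneck and low-rank output, which could miss metabolites that don't follow the main patterns. Could the model itself then create a drop between cohorts? It would have to handicap the second cohort more than your held-out samples. But the same fitted network predicts both, and it has seen neither, so whatever it loses through compression or overfitting should cost both about equally. Networks can extrapolate badly, but your cohorts cover similar compositions and share the same relations, so there is little extrapolating to do.

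Normalizing separately should also matter little here. Similar distributions and a few hundred people each will give similar scaling of the inputs, and Spearman correlation ignores any shift or rescaling of an individual metabolite.

So I'd expect about the same accuracy in the second cohort as in the held-out 20%, provided those samples play no part in tuning. Broadly the same metabolites should be predicted well or poorly, and a plot of one set of correlations against the other should scatter around the diagonal. With, say, 60 held-out people, each correlation will wobble by roughly 0.1 per split, against roughly 0.05 for a cohort of 300, so compare averages over your ten splits. The architecture may limit how high both scores get, but it gives you no reason to expect a substantial gap between them.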